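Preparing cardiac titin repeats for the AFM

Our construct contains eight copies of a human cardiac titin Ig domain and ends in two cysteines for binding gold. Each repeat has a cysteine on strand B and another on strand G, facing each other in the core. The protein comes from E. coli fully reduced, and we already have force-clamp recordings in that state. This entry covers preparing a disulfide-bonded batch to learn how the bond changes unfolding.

1. Exchange the protein into buffer without reductants or EDTA, which would sequester the catalyst. Reserve an untreated control.
2. **Incubate overnight with both 1 mM CuCl₂ and 0.3% hydrogen peroxide.** Copper is the key addition. Core cysteines, however close together, can stay mostly reduced through days in peroxide alone, probably because the fold shields them.
3. Run aliquots at 4 °C and room temperature, because some domains may need warmth.
4. Add TCEP to 20 mM for 30–60 minutes on ice. This recovers the gold-binding thiols while sparing well-buried bonds.
5. Remove reagents and aggregates by size exclusion in 10 mM HEPES pH 7.2, 150 mM NaCl and 1 mM EDTA.
6. Check intact mass, since this treatment can damage side chains.
7. Measure conversion against the control, because these conditions rest on few constructs. At 100–170 pN, expect about 6 nm per oxidized domain and 26 nm per reduced domain. Divide short unfolding steps by all unfolding steps, pulling hard and long enough to open reduced domains, which can be stronger.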